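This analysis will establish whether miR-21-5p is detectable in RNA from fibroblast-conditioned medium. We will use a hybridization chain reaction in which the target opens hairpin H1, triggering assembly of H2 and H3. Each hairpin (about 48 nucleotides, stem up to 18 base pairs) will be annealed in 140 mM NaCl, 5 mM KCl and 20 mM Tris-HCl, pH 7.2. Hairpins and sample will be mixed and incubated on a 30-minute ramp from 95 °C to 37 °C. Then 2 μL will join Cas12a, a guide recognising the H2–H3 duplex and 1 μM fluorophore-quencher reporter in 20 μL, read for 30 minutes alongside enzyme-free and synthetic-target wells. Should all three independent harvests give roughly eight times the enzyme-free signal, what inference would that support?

Cas12a responds to the DNA sequence its guide recognises, so I am measuring H2–H3 product, however it formed. That reports miR-21-5p only if the hairpins cannot assemble without it.

Slow leakage from folded hairpins at 37 °C might be tolerable, but my ramp starts at 95 °C with everything mixed. Stems of up to 18 base pairs will melt in this buffer, removing the kinetic barrier that makes the reaction depend on a trigger. On cooling, some strands will refold, while others will pair with their complementary partners, which is the favoured state that drives the chain reaction. The earlier annealing is erased. Because Cas12a turns over many reporters, even a small assembled fraction could give a strong signal.

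Would my controls expose this? Enzyme-free wells show only the background of uncleaved reporter, and synthetic-target wells should light up either way. Nucleases carried over with the sample could also cleave reporter, but purification and heating make that less likely. With no miR-21-5p at all, I could readily see eightfold signal in all three harvests, since each undergoes the same ramp.

The result would therefore support reporter cleavage, probably from heat-driven hairpin assembly, but would not establish that miR-21-5p is present, even though it may well be. I would fold each hairpin separately, cool them, and then mix with sample at a constant 37 °C. Detection would require signal clearly above a complete no-target reaction containing Cas12a and above RNA extracted from unconditioned medium, ideally confirmed by RT-qPCR.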